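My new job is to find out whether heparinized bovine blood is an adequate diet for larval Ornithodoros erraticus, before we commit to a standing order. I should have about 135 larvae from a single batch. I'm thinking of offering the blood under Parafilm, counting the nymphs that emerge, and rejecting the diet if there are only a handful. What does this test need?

A quick rejection could blame the blood when the larvae had barely swallowed any. Bench experience with *O. tholozani* is that larvae feed poorly across membranes, yet they engorge and moult after overnight immersion. Mine are another species, so I need to check that it carries over.

I'll split my batch three ways: intact film, perforated film, and immersion at five larvae per 100 µL. Everything gets one blood lot, 35°C and identical overnight hours. I'll count engorgement and deaths too, then judge the diet using whichever route gives the most nymphs per larva exposed.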